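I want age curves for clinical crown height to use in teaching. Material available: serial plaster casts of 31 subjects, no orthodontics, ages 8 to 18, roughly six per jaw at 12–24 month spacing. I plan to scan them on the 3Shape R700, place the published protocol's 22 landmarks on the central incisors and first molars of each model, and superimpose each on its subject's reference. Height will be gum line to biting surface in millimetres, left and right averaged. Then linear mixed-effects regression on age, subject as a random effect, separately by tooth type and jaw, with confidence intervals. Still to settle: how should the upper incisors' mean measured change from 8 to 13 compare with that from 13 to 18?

Clinical crown height increases as a tooth erupts and its gingival margin moves towards the cemento-enamel junction. At 8, the upper central incisors have usually been in the mouth for only about a year, and gingiva still covers considerable enamel. Exposure is relatively quick over the next few years and slows through adolescence.

Inconsistent landmark placement could blur this pattern, but the incisal edge and labial gingival margin are distinct on good casts. Errors of roughly 0.1–0.3 mm per measurement shrink considerably across two sides, repeated casts and 31 subjects. Reversing the comparison would require an age-dependent bias of around half a millimetre, which is unlikely. Rigid superimposition does not alter the distance between two points on the same cast.

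Incisal wear also subtracts from measured height, particularly as the mamelons disappear. Ordinary losses of a few tenths of a millimetre would trim the early gain without erasing it, and they are properly part of clinical crown height as defined here.

The mean increase from 8 to 13 should therefore be clearly larger than that from 13 to 18. Rough expectations are 1–1.5 mm in the first interval and about 0.5 mm in the second. Age should enter the mixed model as a spline or quadratic term, since a single straight line would force the two five-year changes to be equal.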